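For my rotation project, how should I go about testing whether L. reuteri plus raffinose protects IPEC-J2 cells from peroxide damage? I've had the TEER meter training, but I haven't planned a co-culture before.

I'd pretreat with the bacteria and raffinose, wash them off, then add peroxide, so you measure protection of the cells with less interference from bacteria consuming or making peroxide.

1. Check that your strain grows on raffinose in glucose-free MRS, and use raffinose-grown cultures if it does.
2. Seed about 10⁵ cells per 12 mm insert and wait for TEER to plateau, usually in one to two weeks. Remove antibiotics at least a day before treatment.
3. Pilot 0.25 to 2 mM fresh peroxide in serum-free, pyruvate-free medium, since pyruvate destroys it. Choose a dose that roughly halves TEER within four hours.
4. Wash the bacteria and resuspend them in cell medium at about 10⁷ cfu/mL, calibrating OD against plate counts.
5. Treat apically for four hours with medium, 0.5% raffinose, bacteria or both. Wash gently, then run each group with and without peroxide.
6. Read TEER before treatment, before peroxide, and at 1, 2, 4 and 24 hours, always at the same temperature. Subtract a blank insert and express each well relative to its own baseline.

Use duplicate inserts on three separate days, and compare the combination with bacteria alone to see whether raffinose helps. If the medium yellows, cut the inoculum tenfold. If co-culture stays troublesome, or raffinose adds nothing in four hours, try 5 to 10% neutralised, filtered supernatant from overnight cultures, with a broth control.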